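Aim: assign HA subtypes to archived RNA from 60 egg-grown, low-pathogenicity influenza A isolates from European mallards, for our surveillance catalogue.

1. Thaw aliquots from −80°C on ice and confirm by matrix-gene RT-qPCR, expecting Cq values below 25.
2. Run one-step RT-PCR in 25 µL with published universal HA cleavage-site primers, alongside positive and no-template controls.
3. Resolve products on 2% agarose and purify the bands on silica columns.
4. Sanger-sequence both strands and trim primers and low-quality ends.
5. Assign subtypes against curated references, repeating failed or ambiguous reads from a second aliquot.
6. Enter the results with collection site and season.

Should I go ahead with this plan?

The RNA faces little stress in this workflow. It has been held at −80°C, thaws on ice and goes straight into reverse transcription. A short matrix amplicon can overstate the integrity of an archived sample, but the cleavage-site target is also short, and egg-grown isolates with Cq values below 25 should provide ample template. Any badly degraded aliquot would fail visibly and be repeated.

Primer mismatch is possible across the diverse HA subtypes carried by mallards. However, universal primers target conserved sequence around the cleavage site, and abundant template makes modest mismatches more tolerable. The likely result of a poor match is a missing band, not a wrong subtype. Egg passage can select HA substitutions, particularly near the receptor-binding site, but these do not turn one subtype into another. The sequence between the primers should normally distinguish even related subtypes against curated references, and reading both strands helps recover the poor-quality ends of a short product.

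Mixed infection is the most credible complication, because mallards often carry more than one virus. Comparable amounts of two subtypes should usually give overlapping traces, which your ambiguity step would flag, although a second aliquot would remain mixed. A minor subtype could be missed or already have been lost in the egg. That would matter for listing everything each bird carried, but it does not undermine cataloguing the predominant HA of each isolate. Carryover between concentrated samples is also possible, but the no-template control checks for general contamination, and trace material is unlikely to outcompete so much genuine template.

I would go ahead as planned. I am confident that the risk of wrong assignments is low, and the most likely shortfall is a few isolates remaining unresolved after repeat testing.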